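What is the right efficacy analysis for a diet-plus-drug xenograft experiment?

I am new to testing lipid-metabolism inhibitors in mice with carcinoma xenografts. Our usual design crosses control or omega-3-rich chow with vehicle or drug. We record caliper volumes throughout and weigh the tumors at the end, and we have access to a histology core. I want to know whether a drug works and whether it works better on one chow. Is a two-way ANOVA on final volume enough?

**Best answer:** The model is reasonable, but give it a measure of living cancer. In animals eating plenty of fish oil, an ACOX1 inhibitor can reduce the cancer-cell population without detectable shrinkage. Fluid and necrosis seem to make up the difference, with a less certain contribution from stroma. Because this can affect one diet more than the other, volume can hide the very interaction you want. Weight probably can too.

I would run it this way:

1. Name histological viable burden as your primary endpoint at the outset. Calipers still serve for randomization, growth curves and humane limits.
2. End all arms after the same length of dosing, however similar they look.
3. Photograph and weigh the unopened tumors. Bisect, drain consistently and weigh again to find the fluid released.
4. Ask the core to embed complete cross-sections gently and cut at least three evenly separated levels. Request pan-keratin, vimentin and nuclear stains, plus adjacent H&E for necrosis. Keratin-negative cancers require a human-specific marker instead.
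5. Analyze whole-slide scans blind, using one set of thresholds. Above all, resist choosing attractive fields, which are where the cancer survived.
6. Define viable cancer as keratin-positive cells with intact nuclei in non-necrotic tissue, since dead remnants can hold keratin. Mask skin and measure vimentin-positive, keratin-negative stroma on its own.
7. Express viable cancer area as a fraction of all tissue, including dead and stromal regions but excluding tears and drained holes. That fraction times drained weight is the mouse's burden. Publish both numbers.
8. Run your ANOVA on log burden, reporting the interaction and each diet's drug-versus-vehicle contrast.

Compare automated and manual scoring in every arm, and tabulate section losses, as excluding torn tissue may exclude responders. This advice rests on limited evidence, so see whether composition explains any disagreement with size. Where composition is similar across arms, size remains adequate.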